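A transcript that reaches full levels despite cycloheximide seems to need no new protein for its induction. My reading says otherwise. Some are inhibited at first and recover later, probably through stress signalling and lost feedback repression. A normal final value can conceal a poor start.

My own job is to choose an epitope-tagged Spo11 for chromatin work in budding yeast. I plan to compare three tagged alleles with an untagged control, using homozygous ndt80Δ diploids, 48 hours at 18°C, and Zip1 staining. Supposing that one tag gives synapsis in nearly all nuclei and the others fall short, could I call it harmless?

I too would be inferring an unimpaired process from where it eventually ends up. The tag is my inhibitor, synapsis is my transcript, and arrest provides time to recover. I might choose a damaging tag.

Prolonged ndt80 arrest can give severe spo11 hypomorphs synaptonemal complex in nearly all nuclei, probably through continued cutting, while leaving other alleles little changed. If my tags weaken Spo11, the apparent winner might not even be the best.

An earlier sample alone would mix meiotic stages, so I also need a stage marker. I'll test the tags in NDT80 diploids at 18°C, locate each prophase peak, and score partial and full synapsis in at least 100 Red1-positive nuclei.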